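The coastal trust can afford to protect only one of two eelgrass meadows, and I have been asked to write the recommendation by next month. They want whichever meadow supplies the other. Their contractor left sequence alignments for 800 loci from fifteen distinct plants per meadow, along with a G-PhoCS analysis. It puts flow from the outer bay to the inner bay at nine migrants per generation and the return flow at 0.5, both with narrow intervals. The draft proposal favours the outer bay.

The whole choice hangs on that arrow, and I can't yet trust it. Once Nm passes about 1, G-PhoCS can give different amounts and opposite directions from identical input. The likely cause is that nearly panmictic populations hold little information about who supplied whom. Narrow intervals within one chain don't exclude a rival explanation. A different seed might have had us protecting the inner bay.

Here is my order of work.

1. I'll run at least three chains with different seeds.

2. For each, I'll compute Nm(outer to inner) = M(outer to inner) × θ(inner) / 4, then the reverse using θ(outer). M and θ are the mutation-scaled migration rate and population size.

3. I'll compare amounts and directions without merging chains that conflict. If either direction is above about 1, both are in doubt, including that modest 0.5.

4. Before naming a source, I'll simulate sequences with our population sizes, divergence time and sampling, under one-way and symmetric flow at Nm of 0.01, 0.1, 1, 2 and 10. Replicate fits with our settings must recover the true direction without inventing a source in the symmetric cases. The threshold has been examined under few conditions, so this also tests whether it holds for us.

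5. The appendix will show every run. If the trustees want one number, I can give the highest Nm, labelled as a maximum because it leans upward.

6. I'll check whether FST is near zero, as separate evidence of heavy exchange.

If chains and simulations both support a direction, it can inform the decision. Otherwise I'll write: "Estimated gene flow is high enough to limit neutral differentiation, but these data do not establish its precise amount or which meadow is the source." The choice should then rest on meadow condition, seed production, currents and local threats. I'll ask for those records today and have the draft held.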